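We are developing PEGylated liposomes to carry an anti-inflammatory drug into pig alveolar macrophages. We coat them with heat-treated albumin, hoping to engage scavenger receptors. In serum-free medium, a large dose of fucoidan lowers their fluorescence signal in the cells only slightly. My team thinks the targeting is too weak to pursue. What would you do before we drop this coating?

Fucoidan can raise particle uptake as well as block receptors. Saturating doses do this to bare polymersomes in serum-free RAW 264.7 cells. Whether liposomes in pig cells respond likewise is uncertain, but if they do, your small decrease could understate the targeting.

Find out by including albumin-free liposomes. Give washed, serum-free cells either plain or coated liposomes, each with vehicle and a fucoidan series reaching saturation. For each animal, subtract the matching cell-only signal and divide the treated median by the vehicle median. Test whether coating changes that response, using the coating-by-fucoidan interaction on log fluorescence.

Should plain liposomes go up while coated ones go down, even modestly, the reversal supports recognition of your albumin. A flat coated response beside a plain increase would also deserve follow-up. If plain liposomes are unaffected, you have no sign of masking.

Avoid converting the ratios into a percentage of targeted uptake, since enhancement may differ between formulations. Verify viability and surface receptor levels, and confirm the route by receptor knockdown.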